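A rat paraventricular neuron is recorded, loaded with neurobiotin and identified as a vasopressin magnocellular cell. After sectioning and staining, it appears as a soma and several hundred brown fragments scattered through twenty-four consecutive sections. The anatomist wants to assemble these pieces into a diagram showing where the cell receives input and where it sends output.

Tracer enters axons and dendrites alike, and both can be beaded, so a fragment rarely reveals its identity. Naming dendrites by elimination requires exactly one axon, yet limited evidence shows that these cells can have several axon-like processes. Therefore, trace every process from the soma and proximal dendrites to its end, then classify by trajectory, caliber and branching. A collateral adds no origin, and a short beaded twig may not be axonal, so count both apart from independent axons. Finally, because label can lapse within myelinated tracts, search beyond them and treat reconnections as inferred.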